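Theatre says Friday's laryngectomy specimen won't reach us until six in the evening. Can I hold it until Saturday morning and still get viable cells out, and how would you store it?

Yes. An overnight hold of around 15 hours usually gives plenty of viable cells, with perhaps a modest drop in yield. Keep the tissue in cold medium and leave mincing and digestion until Saturday.

Make sure theatre sends it fresh, without formalin, and confirm that a pathologist can release your piece that evening. Ask for firm tumour from near the edge, avoiding necrosis, the ulcerated surface and diathermy damage, without compromising the diagnostic margins.

On arrival, wash it three times in cold PBS with antibiotics and cut anything large into pieces about 5 mm across. Submerge them in 20 to 30 mL of cold Advanced DMEM/F12 with 10 mM HEPES, GlutaMAX and 100 µg/mL Primocin. Contamination is a major risk with laryngeal tissue, so if you lack Primocin, use penicillin/streptomycin plus 2.5 µg/mL amphotericin B. Add 10 µM Y-27632 if you're growing epithelial cells or organoids. Cap the tube tightly and keep it at 4°C, away from the back of the fridge where it could freeze.

Ordinary DMEM or RPMI with HEPES and antimicrobials will also do. MACS Tissue Storage Solution or HypoThermosol is a good choice if you already have it, particularly if the hold might stretch beyond 24 hours. Avoid leaving it in plain saline or PBS.

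On Saturday, wash again in fresh solution, mince and digest as usual, adding DNase I to limit clumping. Check viability, but plate even if the count disappoints, as small clusters often grow well. Keep antimicrobials and Y-27632 in for the first week.

If Saturday might fall through, freeze 1 to 2 mm fragments on Friday in CryoStor CS10 or serum with 10% DMSO, cooling slowly to −80°C. For single-cell sequencing or neutrophil work, I'd process that night, since holding can shift expression and cell proportions.

Leave a labelled tube of medium in the receiving fridge on Friday afternoon, so a late case doesn't mean dry tissue.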